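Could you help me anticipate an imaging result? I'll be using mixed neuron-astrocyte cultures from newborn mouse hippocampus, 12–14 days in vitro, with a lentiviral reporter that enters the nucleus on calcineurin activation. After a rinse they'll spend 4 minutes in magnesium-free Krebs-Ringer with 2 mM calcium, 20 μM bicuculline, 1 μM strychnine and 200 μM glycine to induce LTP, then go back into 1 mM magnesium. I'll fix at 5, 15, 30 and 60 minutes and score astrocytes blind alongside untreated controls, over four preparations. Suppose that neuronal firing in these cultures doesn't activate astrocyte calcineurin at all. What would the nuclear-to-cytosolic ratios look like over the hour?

The astrocyte ratios should stay at baseline, matching untreated controls at 5, 15, 30 and 60 minutes, apart from scatter between preparations.

A rise would require the induction solution to activate astrocytes directly, which is unlikely here. Bicuculline and strychnine block inhibitory receptors, while glycine and magnesium removal mainly favour NMDA receptor opening. Cultured hippocampal astrocytes have little functional NMDA receptor activity, and extracellular calcium stays at a normal 2 mM. The solution change might cause a brief calcium transient, but appreciable nuclear accumulation generally needs sustained or repeated signals. Any neurons expressing the reporter may show translocation, while the astrocytes keep their resting, mainly cytosolic distribution.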